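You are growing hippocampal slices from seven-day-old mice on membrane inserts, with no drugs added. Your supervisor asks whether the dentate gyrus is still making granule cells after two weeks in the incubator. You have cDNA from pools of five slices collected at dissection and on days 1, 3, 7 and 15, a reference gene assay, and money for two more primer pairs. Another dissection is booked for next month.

Question 1. The usual choice would be NeuroD1, yet it could falsely suggest that neurogenesis is preserved. Why?

Answer. Although it marks differentiating progenitors in the animal, its whole-slice mRNA can remain near baseline for two weeks in culture while granule cell production falls about 90%. Maturing cells might fail to turn it off, but that idea is untested.

Question 2. Which primers should you buy, and what should you expect?

Answer. Buy DCX and Hes5. Subtract reference Ct from target Ct to obtain ΔCt, then calculate percentage of baseline as 100 × 2^−(ΔCt − mean day 0 ΔCt), taking the dissection samples as day 0. Expect both to roughly halve by day 3 and later reach 20–30%. This understates the loss of new neurons.

Question 3. The evidence for those percentages is thin. How can you check your markers next month?

Answer. Give sister slices BrdU for 48 hours from day 0 or day 7, culture them for 14 more days, and count BrdU/Prox1 double-positive cells per dentate area. Reject any transcript that stays level while the counts drop.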